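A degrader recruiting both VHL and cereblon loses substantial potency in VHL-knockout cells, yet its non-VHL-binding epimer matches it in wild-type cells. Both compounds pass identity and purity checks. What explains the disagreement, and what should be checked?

My best bet is that VHL does contribute, and the epimer makes up for losing it by reaching a higher concentration inside cells. Inverting one stereocenter can change permeability or accumulation, and extra exposure drives more degradation through cereblon. Matching wild-type curves therefore cannot show that VHL is dispensable. The knockout keeps the molecule fixed, but it also stabilizes HIF and may carry clonal changes.

The quickest test is to run both compounds in both lines, with full dose curves at an early and a late time point.

- If only the parent loses potency, the epimer has a VHL-independent advantage, such as better cell entry or a more productive cereblon complex. Exposure effects aren't established for every series, so compare cereblon engagement in live and lysed cells by NanoBRET, bracketing your degradation time point. Equal lysed IC50s with a lower live IC50 for the epimer suggest greater availability. Also blot for cereblon, since a dual recruiter can direct VHL to degrade it, a penalty the epimer escapes.
- If both lose potency in the knockout, suspect the cells. Compare cereblon and target levels, test a cereblon-only degrader, and check efflux with an inhibitor such as tariquidar. Use independent clones or a fresh knockout pool, and see whether restoring VHL rescues activity.

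Confirm that the epimer really fails to bind VHL, because routine LC-MS does not establish stereochemistry. Compare DC50 and degradation rate too, as a saturating dose or late endpoint can hide a real difference.

If the result stays ambiguous, pretreat wild-type cells with excess free VHL ligand, such as 20 µM VH298. A weaker parent curve supports the knockout result. Unchanged potency and rate, with a VHL-only control degrader blocked, argue that VHL is dispensable.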